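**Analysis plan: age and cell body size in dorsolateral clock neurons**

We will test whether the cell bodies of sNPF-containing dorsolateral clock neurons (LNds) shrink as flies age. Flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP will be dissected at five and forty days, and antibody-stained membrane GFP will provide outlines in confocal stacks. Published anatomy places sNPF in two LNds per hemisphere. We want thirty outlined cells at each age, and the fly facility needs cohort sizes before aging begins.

Cohort sizes will follow measured driver labeling. The peptide map suggests about ten brains per age, but sNPF-GAL4 rarely labels clock neurons detectably, even with this reporter. We expect about zero LNds per hemisphere in females and under 0.5 in males. The small ventrolateral neurons are labeled similarly rarely, although four contain the peptide.

Because these expectations rest on limited evidence from one line, we will first pilot each sex. We will identify cells by Timeless and PDF staining around ZT20, then score GFP, using mushroom body signal to confirm the cross and stain.

Each cohort will need k/(2rf) brains, where k is the cell target, r is positives per hemisphere and f is the countable fraction of hemispheres. Provisional values of k = 30, r = 0.2 and f = 0.75 give 100 brains per age.

If r is near zero, we will select and pilot another driver before aging any flies. We will report animals, hemispheres, identified cells and positive cells, and will not classify GFP-negative neurons as lacking sNPF.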